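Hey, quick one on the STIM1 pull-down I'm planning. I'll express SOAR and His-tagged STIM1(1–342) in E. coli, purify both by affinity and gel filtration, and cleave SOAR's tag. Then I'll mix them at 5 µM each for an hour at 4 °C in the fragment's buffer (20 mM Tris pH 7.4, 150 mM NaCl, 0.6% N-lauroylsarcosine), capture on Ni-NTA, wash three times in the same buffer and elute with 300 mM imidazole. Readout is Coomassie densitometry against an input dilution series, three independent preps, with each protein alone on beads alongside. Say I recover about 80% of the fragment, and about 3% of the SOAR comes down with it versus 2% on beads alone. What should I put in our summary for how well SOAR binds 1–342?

At face value, 3% against a 2% background says that SOAR barely binds 1–342, if at all. You recovered most of the bait, and a one-point difference is within the noise of Coomassie densitometry. With both proteins at 5 µM, a Kd of 5 µM would put roughly 40% of the SOAR in complex before washing, so you'd seem to have had room to see it.

What could undo that reading is the buffer. N-lauroylsarcosine is an anionic detergent, and 0.6% is about 20 mM, enough to form micelles and roughly 4,000 times the concentration of either protein. The contact you're looking for, between CC1 in the fragment and SOAR, is a fairly weak coiled-coil interaction that depends on hydrophobic faces. Sarkosyl at that level is likely to coat those faces and may disturb the SOAR dimer too, and it's present throughout binding and all three washes. Good bait recovery doesn't reassure us, because a His tag binds nickel even on an unfolded protein. The beads-alone controls measure background sticking, but nothing shows that a real complex could survive.

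So you'd expect about this result whether or not the proteins normally bind, and I wouldn't report weak or absent binding. For the summary, I'd write: "No SOAR binding above background was detected in 0.6% sarkosyl; binding under native conditions remains undetermined."

Since you haven't run it yet, change the buffer first. The fragment includes the transmembrane helix, so exchange it into a mild detergent such as roughly 0.03% DDM and check by gel filtration that it hasn't aggregated. If it won't stay soluble, use the cytosolic CC1 region, roughly residues 233–342, without detergent. Keep the washes brief and include a known SOAR partner, such as the Orai1 C terminus, as a positive control.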